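Red light brightens a fluorescent nitric oxide probe in retinal pigment cells kept in clear buffer with pyruvate. Omit that fuel and the same light does nothing detectable, possibly because respiration is undersupplied. The cells would be reported as insensitive, although a different buffer reveals their response.

Mouse pups that are separated from their mothers and weaned early onto recovery gel become light and high in stress hormone. On moistened chow they stay near normal. What looks like the cost of separation may be malnutrition, since such gels are poor in protein and vitamins. In both cases, an unexamined choice of provisions gets recorded as biology.

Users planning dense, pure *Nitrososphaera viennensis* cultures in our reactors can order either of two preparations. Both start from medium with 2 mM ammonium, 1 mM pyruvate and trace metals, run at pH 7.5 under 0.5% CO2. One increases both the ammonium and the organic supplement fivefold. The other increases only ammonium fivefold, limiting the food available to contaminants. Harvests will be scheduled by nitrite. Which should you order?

The second preparation asks five times the work of an otherwise unchanged medium, so, like the buffer and the gel, it may set the limit itself. A poor crop could then be blamed on the strain's capacity or on ammonium stress. Our case has an extra difficulty: a thin pup is visible, whereas these archaea can stop multiplying and keep making nitrite, so the routine assay overstates biomass.

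Order the first preparation. Although the cells get their carbon from CO2, they spend pyruvate on scavenging peroxide, and running short is the probable reason for the arrest. We recommend at least 1 mol of pyruvate per 2 mol of ammonium, including any feeds, so 10 mM ammonium needs 5 mM. Screen for the bacteria that pyruvate encourages, and count cells before booking the centrifuge.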